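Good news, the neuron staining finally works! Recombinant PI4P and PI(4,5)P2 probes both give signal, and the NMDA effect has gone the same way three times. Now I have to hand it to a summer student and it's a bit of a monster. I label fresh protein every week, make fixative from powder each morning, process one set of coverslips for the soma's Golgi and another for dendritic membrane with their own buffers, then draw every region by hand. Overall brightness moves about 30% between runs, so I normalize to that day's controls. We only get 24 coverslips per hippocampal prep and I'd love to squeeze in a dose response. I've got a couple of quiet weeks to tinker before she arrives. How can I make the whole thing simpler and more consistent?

You can probably drop the second set of coverslips. PI4P antibodies need separate Golgi and surface protocols, but recombinant P4C can label both pools in one cell. Fix for 20 minutes in 4% formaldehyde plus 0.2% glutaraldehyde, prewarmed to 37°C, and quench. Stain for 45 to 60 minutes on ice with 500 nM probe, 0.5% saponin and 5% BSA in PIPES buffer, then wash cold and postfix. Neurons or another PI4P probe may behave differently, so spend one prep confirming that both pools and the NMDA effect survive. Either way, use different dyes so both probes share a coverslip.

Then replace the fresh preparations, which probably contribute to the drift. Label one large batch of each probe, snap freeze single-use aliquots with 10% glycerol and store at minus 80. Buy methanol-free formaldehyde ampoules, and compare both changes with your current method once.

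For the dose response, vehicle plus five doses (1, 3, 10, 30 and 100 µM) in duplicate takes just 12 coverslips, or all 24 if you have to keep both protocols. For more conditions, try glass-bottomed 96-well plates, where each well needs about a sixth of the cells of a 24-well. Fill the outer wells with water against evaporation.

Replace hand drawing with a Fiji or CellProfiler pipeline using GM130 and MAP2 masks, checked against a few manually drawn cells.

Keep normalizing to same-day controls, as 30% variation is ordinary, and count each prep as one replicate. Have your student reproduce your NMDA result as her first run.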